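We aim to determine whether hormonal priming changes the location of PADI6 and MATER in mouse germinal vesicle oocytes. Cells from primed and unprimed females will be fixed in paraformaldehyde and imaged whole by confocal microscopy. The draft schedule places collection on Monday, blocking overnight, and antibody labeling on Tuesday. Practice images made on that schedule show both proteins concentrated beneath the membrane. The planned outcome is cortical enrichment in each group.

We will drop the overnight block and apply primary antibody on Monday, promptly after permeabilization and washing, for one hour at room temperature. After paraformaldehyde, a night in either buffer or antibody can give these lattice proteins an artificial ring, so the practice images will be excluded.

Enrichment will be mean cortical over mean interior intensity in unsaturated equatorial planes, without the nucleus. Because findings elsewhere are mixed, we will deliberately delay one subset overnight and treat an increased ratio as artifact. Any enrichment after prompt staining will require confirmation in sections.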